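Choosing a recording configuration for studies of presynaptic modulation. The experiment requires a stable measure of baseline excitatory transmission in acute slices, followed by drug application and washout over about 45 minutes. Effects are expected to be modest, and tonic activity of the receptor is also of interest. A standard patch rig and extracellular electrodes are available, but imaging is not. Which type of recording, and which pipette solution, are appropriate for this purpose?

Use extracellular field EPSP recordings with an ACSF-filled pipette (1 to 3 MΩ). They remain stable over 45 minutes and avoid dialysis and access resistance drift. They also avoid leakage of ATP-containing internal, which generates adenosine and can distort baseline release and apparent receptor tone.

1. Stimulate every 20 to 30 seconds at 30 to 50% of maximum, and obtain a stable 20-minute baseline.
2. Measure initial slope, fibre volley and paired-pulse ratio (50 ms interval) to assess a presynaptic action.
3. Test tonic activity with an antagonist alone, and interleave vehicle controls.

If single-cell resolution is essential, use perforated patch, or whole-cell with a caesium-based internal, an ATP-free tip fill and minimal approach pressure.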